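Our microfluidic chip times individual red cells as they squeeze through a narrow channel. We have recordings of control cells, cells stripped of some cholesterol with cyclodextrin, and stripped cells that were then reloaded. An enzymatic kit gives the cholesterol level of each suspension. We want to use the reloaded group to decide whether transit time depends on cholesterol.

First image live cells from fresh preparations of all three groups, and count cholesterol domains at the rim and centre separately. Label with mCherry-D4, a cholesterol-binding probe, at 0.55 µM for 25 minutes at 20 °C, wash, and use a confocal microscope.

The need follows from what the kit adds together. Cholesterol per cell is T = R + C + B, where R lies in rim domains, C in central domains and B elsewhere. Stripping lowers T and disperses the domains. Reloading can raise C + B until T is normal with R still near zero. The kit passes those cells, although they can remain hard to deform.

One sum cannot fix three terms, so add two spatial observations: domains per cell face, N, and rim fraction, f = rim count/N. Require T, N and f to match same-donor controls, within limits preset from control replicates. Otherwise, slow transit cannot rule cholesterol out.

The supporting evidence is limited to room-temperature filtration and does not establish causation, so also check domains at your chip's operating temperature.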